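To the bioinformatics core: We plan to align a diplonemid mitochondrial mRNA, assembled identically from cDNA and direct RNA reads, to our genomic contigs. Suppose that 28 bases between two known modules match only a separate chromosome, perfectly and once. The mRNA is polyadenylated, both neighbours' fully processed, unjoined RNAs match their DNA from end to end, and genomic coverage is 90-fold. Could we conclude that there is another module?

Reply: A reverse-transcription chimera would be the usual worry, but your direct RNA reads exclude it.

You would, however, be counting pieces with a tool that recognises sequence only while it resembles its source. An altered end can go unrecognised and seem to be a separate piece. In diplonemid mitochondria, clustered A-to-I and C-to-U editing does this, cutting alignments short and creating false mini-modules.

That requires a neighbour whose RNA differs from its DNA. Both of yours match right to their processed ends, so neither has an edited tail that could supply the 28 bases.

Yes, then, that result would support another module. Keep the neighbours' boundaries as the ordinary alignment gives them, annotate the new module at its unique match, and raise the count by one.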